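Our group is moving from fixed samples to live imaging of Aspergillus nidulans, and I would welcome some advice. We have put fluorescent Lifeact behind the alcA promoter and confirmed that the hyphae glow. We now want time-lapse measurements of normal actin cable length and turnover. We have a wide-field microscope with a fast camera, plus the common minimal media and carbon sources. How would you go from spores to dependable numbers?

Your choice of carbon source will matter most. Start spores in minimal medium containing 2% threonine with 0.01% glucose, leave them overnight at 28°C, and image them in that liquid.

Most people would reach for glycerol, which works well for alcA-driven GFP-tropomyosin. With Lifeact, however, that level of expression stabilizes actin, and you would measure about one sixth of the true elongation speed. Threonine switches the promoter on, but a trace of glucose damps it so much that you get less marker than on glycerol. Expect much fainter tips.

Test several glucose concentrations near 0.01% in your own chambers, and settle on the weakest signal you can follow. Thereafter, use identical inocula, volumes and growth times.

Capture an image every 100–200 ms for 30–60 s. Follow cables that remain sharp, dividing length change by duration for extension and retraction separately, and measure their length before they disassemble. Typical values are 0.4–0.6 µm/s and 2–5 µm. Persistent meshes mean you need slightly more glucose.

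This recipe rests on little data, so check for residual slowing against a separate, glycerol-grown tropomyosin strain.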